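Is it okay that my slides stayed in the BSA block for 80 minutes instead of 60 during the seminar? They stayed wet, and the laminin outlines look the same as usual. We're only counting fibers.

Yes, that's fine. Blocking time is forgiving, and 80 minutes is well within the usual range for BSA. The main risk would have been the sections drying out, and yours stayed wet.

Fiber counting only needs clear laminin outlines, which you have, so count these slides along with the rest using your usual settings. Jot the actual time in your notebook and carry on.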